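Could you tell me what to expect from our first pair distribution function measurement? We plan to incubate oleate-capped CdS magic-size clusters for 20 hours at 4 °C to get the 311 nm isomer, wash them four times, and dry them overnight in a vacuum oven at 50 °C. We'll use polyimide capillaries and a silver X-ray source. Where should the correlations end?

Your prediction depends on the cleanup leaving a delicate substance untouched. Routine steps sometimes manufacture new species, which then get credited to the starting sample. Peptide chemists meet this when trace aldehydes in an amine base, added just to adjust pH, attach to their peptides and create extra masses.

For you, the suspect steps are washing and warming. Intact clusters lose sharp correlations by 10–20 Å, but oleate-capped ones can partly become ordinary quantum dots during purification. Correlations would then run further, and you'd overestimate size and order. Your oven can also switch the powder to the 322 nm isomer.

I'd use phenylacetate as the ligand from the beginning, retuning the synthesis for its solubility and reactivity. Why it helps is unknown, and labs don't all see the same behaviour, so compare absorption before and after each wash and after drying. Fresh absorption at longer wavelengths warns of dots. Use the fewest washes that remove free ligand, dry quickly without heat, keep the powder cool, and confirm the 311 nm peak after scattering.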